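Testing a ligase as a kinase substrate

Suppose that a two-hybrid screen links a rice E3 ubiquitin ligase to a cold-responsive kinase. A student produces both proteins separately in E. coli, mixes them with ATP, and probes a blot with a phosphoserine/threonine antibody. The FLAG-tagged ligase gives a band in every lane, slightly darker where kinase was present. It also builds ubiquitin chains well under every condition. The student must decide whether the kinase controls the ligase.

The lane without kinase is not necessarily a lane without phosphate. Bacteria possess Ser/Thr kinases, and a foreign protein with no kinase domain can apparently emerge sufficiently phosphorylated to be active. Adding kinase then changes little, even when phosphorylation matters greatly. The experimenter must therefore prepare a dephosphorylated baseline and attempt a rescue from it. The following conditions are starting points.

1. Dialyze the ligase into 20 mM MOPS pH 7.5 and 1 mM DTT, using 1,000 volumes and adding salt if solubility demands it. Set aside an untreated aliquot.
2. Incubate with lambda phosphatase in its buffer, containing 1 mM MnCl₂, at 30°C for two hours. Increase the dose until the phospho-signal stops declining. Take a mock aliquot through all steps without phosphatase.
3. Repurify the ligase. Alternatively, add orthovanadate to every sample, provided the later enzymes tolerate it. Do not use heat or EDTA on a zinc-binding ligase.
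4. Rephosphorylate part of the material at 30°C for one hour with kinase in 50 mM HEPES pH 7.9, 1 mM DTT, 0.2 mM ATP and 10 mM MnCl₂ or the preferred metal. Include a kinase-dead reaction.
5. Blot all samples together and divide each phospho-signal by its FLAG signal. Assay equal quantities for ubiquitination, verifying that the kinase is not itself ubiquitinated.

When signal and activity fall together and return with kinase, phosphorylation probably promotes activity. The return is essential to the argument, since handling alone can inactivate a protein. When activity withstands verified dephosphorylation, the assay does not require the modification. A band that resists phosphatase suggests nonspecific antibody binding or inaccessible sites.

Support for host phosphorylation of this kind is narrow and qualitative, and its frequency is unknown. A preparation shown to be unmodified by intact mass spectrometry needs no pretreatment. A strict requirement must be established by site identification and mutagenesis, and regulation in the plant must be tested separately.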